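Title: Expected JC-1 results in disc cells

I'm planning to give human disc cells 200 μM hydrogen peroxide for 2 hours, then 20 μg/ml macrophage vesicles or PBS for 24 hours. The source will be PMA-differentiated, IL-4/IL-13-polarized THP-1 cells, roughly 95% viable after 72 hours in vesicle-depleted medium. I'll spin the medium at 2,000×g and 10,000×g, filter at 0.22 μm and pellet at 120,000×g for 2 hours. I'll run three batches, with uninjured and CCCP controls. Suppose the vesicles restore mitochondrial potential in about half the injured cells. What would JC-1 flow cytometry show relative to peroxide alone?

JC-1 accumulates in polarized mitochondria and forms red-emitting aggregates, while depolarized cells lose red signal and appear mainly green. Uninjured and CCCP controls establish those two positions, but cannot show what in the pellet caused a recovery or which cells reached the cytometer.

One route to a wrong conclusion is that fragments of dead macrophages pellet with the vesicles and supply the activity. Small endoplasmic reticulum fragments can pass a 0.22 μm filter. However, the cultures are about 95% viable, and the clearing spins and filter remove cells, apoptotic bodies and most mitochondria. The remaining debris would have to be abundant or unusually protective to rescue half the cells, which is unlikely. A calnexin blot alongside vesicle markers would support the attribution, and the predicted fluorescence is the same either way.

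Another route is selective loss. If depolarized cells detach and are discarded, the survivors look healthier. To imitate this rescue, the vesicle wells would have to lose a large share of their injured cells relative to PBS wells. That is unlikely after the same peroxide exposure, and pooling floating with attached cells and recording yields would expose it.

The expected result is a higher red-to-green ratio than with peroxide alone, with about half the depolarized population moving back into the red-high region occupied by uninjured cells. As an illustration, if 10% of uninjured cells and 50% of peroxide-treated cells fall in the red-low gate, vesicles should bring that to roughly 30%. The rest should stay near the CCCP position, giving two populations or a broad shoulder rather than a uniform shift. The average ratio should lie between the peroxide and uninjured values, and the percentage of depolarized cells will describe the rescue most directly.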